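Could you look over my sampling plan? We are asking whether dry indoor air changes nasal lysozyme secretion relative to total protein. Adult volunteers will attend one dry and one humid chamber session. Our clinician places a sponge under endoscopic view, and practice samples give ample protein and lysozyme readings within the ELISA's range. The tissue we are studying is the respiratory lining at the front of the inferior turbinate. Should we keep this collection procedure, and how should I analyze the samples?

The usual approach is to put a sponge on the site and normalize to total protein. Its weakness is that good placement and high yield cannot prove which lining supplied the fluid. That matters for Bowman's gland secretions, because olfactory mucosa lies in patches deep in a narrow cleft, where a sponge probably takes up mostly respiratory mucus. For that job, limited evidence favors a 1 mL head-down saline lavage, which yields roughly tenfold more of the gland marker LCN15 per unit protein.

Your tissue, however, is the front of the inferior turbinate. It is directly accessible, and respiratory mucus is exactly what you want. Keep your sponges.

1. Randomize the order of the sessions, and hold exposure length and time of day constant.
2. Place a sponge of standard size against the same turbinate at each visit. Insert it gently, since irritation can cause plasma leakage.
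3. Leave it for a fixed period, such as ten minutes. If you use an anesthetic, apply it identically each time.
4. Remove the sponge, record any visible blood, and centrifuge the fluid into a chilled tube.
5. Freeze aliquots promptly and keep them at −80°C.
6. Pass a known amount of lysozyme through a spare sponge to check that the material releases it.
7. Choose an ELISA dilution from a dilution series, and run both of a person's samples on one plate. Measure total protein in the same fluid.
8. Divide lysozyme in µg/mL by protein in mg/mL to obtain ng per µg.
9. Compare the sessions within each volunteer, and report the mean paired difference with its confidence interval.

Report both raw concentrations as well, since a change in total protein alone can move the ratio. Your sponges collect undiluted mucus, so those concentrations are informative too.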